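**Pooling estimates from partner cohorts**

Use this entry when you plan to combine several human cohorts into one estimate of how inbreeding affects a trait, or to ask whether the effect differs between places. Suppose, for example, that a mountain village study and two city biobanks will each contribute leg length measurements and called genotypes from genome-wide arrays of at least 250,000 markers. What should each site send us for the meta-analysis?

In human array data, common-SNP homozygosity outside long runs of homozygosity adds variance but little trait signal. F_UNI counts it, whereas F_ROH, the genome fraction in runs over 1.5 Mb, leaves it out. Hence β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI). Outbred cities lose more of their slope than an inbred village does, so using F_UNI can both lower the pooled estimate and create apparent differences between sites.

1. **Split the data by ancestry and array.** Allele frequencies and marker coverage affect the coefficients.

2. **Keep unpruned, unimputed autosomal calls.** Imputed data may inflate F_ROH slopes.

3. **Apply common filters.** Drop SNPs below 5% minor allele frequency, and SNPs or people missing over 3% of calls, so that runs rest on informative, reliable genotypes.

4. **Call runs identically everywhere.** Shared PLINK settings keep the sites comparable:

   ```
   --homozyg --homozyg-window-snp 50 --homozyg-snp 50
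   --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
   --homozyg-window-missing 5 --homozyg-window-het 1
   ```

5. **Estimate the slope.** Divide each person's kilobases in runs by 3,000,000, the approximate genome length. Regress leg length on this F_ROH, including age, sex and at least ten principal components to account for demography and ancestry.

6. **Test the pattern at each site, because labs' results are mixed.** Get F_UNI with `--ibc`. Using a well-powered trait such as height and unchanged covariates, fit the coefficients apart and together. The slope ratio should approach the variance ratio, with F_UNI offering little in the combined fit. Request both slopes wherever the test disagrees or lacks precision.

7. **Probe confounding, because a larger slope can still be biased.** Parental relatedness has social correlates, so adjust for education and religiosity. Fit within-family slopes where there are enough siblings, expecting around four-fifths of the slope to remain on average.

8. **Combine like with like.** Unless step 6 clearly overturns the pattern, use the sites' F_ROH slopes and standard errors for both the pooled estimate and the heterogeneity test.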